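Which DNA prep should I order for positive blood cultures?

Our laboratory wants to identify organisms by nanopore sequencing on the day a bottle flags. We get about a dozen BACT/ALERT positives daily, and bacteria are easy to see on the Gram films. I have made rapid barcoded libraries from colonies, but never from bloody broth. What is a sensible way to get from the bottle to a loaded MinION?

The usual choice is a host-depletion kit, but it risks your run for very little. Incubation has already multiplied the bacteria, leaving only around a third of the DNA human. With a host fraction h, flawless depletion multiplies microbial output by 1/(1−h), or roughly 1.6 for typical bottles. Meanwhile, depleted extracts can be dirty enough to destroy pores quickly, even after cleanup.

Order an inhibitor-removal kit such as QIAamp BiOstic Bacteremia instead. Feed 1–1.5 mL of untouched broth into its standard protocol, with no extra spins or washes beforehand. Quantify by fluorometry and read both purity ratios. If A260/230 falls below 2.2, or A260/280 below 1.8, clean with 1.8× AMPure XP beads and read them again. Leave out anything that still fails, since every barcode shares the same pores. Use 200 ng per sample, pool about twelve, and discard human reads in software.

The case that depletion is unnecessary is stronger than the case that it does harm, and some laboratories use it successfully. Pilot a few bottles, checking human fraction and pore survival.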